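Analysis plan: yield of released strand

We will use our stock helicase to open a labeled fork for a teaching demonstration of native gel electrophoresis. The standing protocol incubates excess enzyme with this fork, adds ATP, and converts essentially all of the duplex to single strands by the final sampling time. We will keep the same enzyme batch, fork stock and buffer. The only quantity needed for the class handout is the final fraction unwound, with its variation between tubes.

Mixing order deserves a test when a multiple-turnover reaction levels off with much of its substrate intact. Yeast Hrq1, for example, unwinds roughly twice as much short fork when it is preincubated with ATP and started with DNA as when it meets DNA first. A low plateau obtained in only one order can thus be wrongly blamed on reannealing or poor enzyme.

Our protocol already opens essentially every fork. Reversing the additions could not raise that yield, and we are not measuring rates. The work will therefore follow the usual steps.

1. Prepare three independent reactions, preincubating enzyme with DNA and starting with ATP. Keep concentrations, timing and temperature the same, so that the spread reflects ordinary handling.

2. Carry a sample without enzyme through the same incubation to measure strand that is free without the helicase. Include a heat-denatured sample to mark where the released strand migrates.

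3. Quench at the protocol's final time, remove bound protein with the usual stop treatment, and run all samples on one native gel.

4. Image the gel without saturating the detector, and subtract local background from every band.

5. For each lane, calculate f = S/(S + D), where S is the single-strand intensity and D is the intact-fork intensity. Taking the ratio within a lane cancels differences in loading.

6. Correct each reaction using F = (f − f0)/(1 − f0), where f0 comes from the sample without enzyme. F is the share of otherwise intact fork that the helicase opened.

7. Calculate the mean and standard deviation of F, and record that the reactions were started with ATP.

We will keep the DNA-first protocol and put its mean yield in the handout, without adding a reversed-order series.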